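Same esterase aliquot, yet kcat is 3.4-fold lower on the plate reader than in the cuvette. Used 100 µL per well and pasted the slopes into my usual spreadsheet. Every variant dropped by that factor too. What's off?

Your spreadsheet is almost certainly still assuming a 1 cm path length. In a standard flat-bottomed 96-well plate, 100 µL is only about 0.29 cm deep, so the same reaction gives an absorbance slope 3.4 times smaller. That also explains why every variant shifted equally. Your enzymes are fine, and you can rescue the existing data.

Divide each slope by the extinction coefficient times the actual path length, then by the enzyme concentration in the well. Using 0.29 cm will do for now. Your variant rankings and Km values are unaffected by this correction.

For final numbers, measure the path length, since the meniscus varies with plate type, detergent and cosolvent. Read the same product solution in your assay buffer in a 1 cm cuvette and in several 100 µL wells. After subtracting blanks, the plate absorbance divided by the cuvette absorbance is your effective path in centimetres. Alternatively, put a product standard curve on each plate and convert slopes directly. That is the better choice with p-nitrophenol if you vary buffers, because its absorbance is very sensitive to pH near 7.

If a small gap remains, check that temperature and wavelength match between instruments. Give path length its own labelled cell in the spreadsheet, as it will change whenever you change the well volume.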